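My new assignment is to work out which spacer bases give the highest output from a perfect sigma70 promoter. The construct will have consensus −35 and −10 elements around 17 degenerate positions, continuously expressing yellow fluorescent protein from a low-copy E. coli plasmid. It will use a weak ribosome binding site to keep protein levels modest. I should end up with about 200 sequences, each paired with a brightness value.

I mustn't trust that weak binding site to keep the library representative. This design yields skewed clones at every brightness, at least with mVenus on p15A, so ranking mine won't expose the bias.

I need two companion transformations with equal DNA and the same cell batch: my pool lacking promoter boxes, and a suboptimal 15 bp version. I'll count colonies and compare positional motif frequencies across all three and against chance. Should the skew belong to the 17 bp promoters alone, even at normal yield, I'll write them up as selected, with my best output a lower bound.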